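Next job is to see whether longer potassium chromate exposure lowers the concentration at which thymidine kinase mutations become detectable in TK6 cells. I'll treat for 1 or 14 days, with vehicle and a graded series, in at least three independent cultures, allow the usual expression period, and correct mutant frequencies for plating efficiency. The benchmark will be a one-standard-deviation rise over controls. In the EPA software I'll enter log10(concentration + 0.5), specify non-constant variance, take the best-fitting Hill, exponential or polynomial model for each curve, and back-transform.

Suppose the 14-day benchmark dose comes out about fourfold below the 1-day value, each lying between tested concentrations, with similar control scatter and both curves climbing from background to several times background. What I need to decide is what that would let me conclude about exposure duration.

Your comparison depends on the benchmark meaning the same thing in both arms. A one-standard-deviation threshold can shift simply because one set of controls is noisier, but your similar control scatter largely removes that explanation.

Model choice is the next thing I'd consider, since the two curves may be fitted by different functions, perhaps only marginally. To erase your result, those choices would have to move the estimates a combined fourfold in opposite directions. That can happen when extrapolating below the data or fitting a barely rising response. Here both estimates lie between tested concentrations and both curves reach several times background, so reasonable models should cross the threshold in much the same place. I'd expect them to alter the exact ratio while preserving its direction.

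The transformation also deserves a quick check. It places vehicle at about −0.30, whereas the software references the response at zero, which corresponds to 0.5 in your concentration units. This matters little if the curves are still flat there. If they are already rising, it would tend to raise the 14-day benchmark more and understate the gap. Adding 0.301 to the transformed values puts vehicle at zero and avoids negative doses, provided you undo that shift when back-transforming.

You could conclude that extending exposure from 1 to 14 days lowers the chromate concentration needed for a detectable rise in TK mutant frequency, by roughly fourfold under these conditions. Report the ratio with its confidence interval. This fits with mutations accumulating during continued treatment, and it means the one-day assay would understate the effect of a sustained concentration. It doesn't show that the cells become more sensitive per unit of exposure, since fourteen times the duration at a quarter of the concentration is about 3.5 times the nominal cumulative exposure.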